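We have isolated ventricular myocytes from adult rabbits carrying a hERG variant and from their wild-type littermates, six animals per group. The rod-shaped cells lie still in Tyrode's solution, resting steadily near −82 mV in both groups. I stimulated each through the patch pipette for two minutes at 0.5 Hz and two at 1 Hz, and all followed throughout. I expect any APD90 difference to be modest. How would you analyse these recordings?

Traces like yours arise when a pulse excites a cell that inward rectifier current otherwise keeps at a stable resting potential. Each beat therefore begins from essentially the same voltage.

Pacing can obscure a genotype effect in spontaneously active preparations, probably because the stimulus comes before their late-diastolic voltages have diverged. Your myocytes are quiescent and rest at the same level in both groups, so that concern does not apply. Nor have you lost long-APD cells through failed capture, as can happen at faster rates. Use the standard paced analysis.

Choose 1 Hz as the primary condition and treat 0.5 Hz as secondary. With genotype concealed, check that APD has stabilised, then average at least ten consecutive beats near the end of each train. Measure from the upstroke to 90% repolarisation. Fit a mixed model with genotype as a fixed effect and rabbit as a random effect, since cells from one heart are not independent. Present the APD90 difference and its confidence interval as your answer.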